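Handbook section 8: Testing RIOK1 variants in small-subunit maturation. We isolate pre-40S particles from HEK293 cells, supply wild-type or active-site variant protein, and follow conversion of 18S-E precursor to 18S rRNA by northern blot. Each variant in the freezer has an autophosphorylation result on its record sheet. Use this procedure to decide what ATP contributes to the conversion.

Variants usually get recorded as inactive because they label themselves weakly or shed little phosphate. A protein that cleaves one ATP and keeps the pieces gives those same readings. D324A apparently does this, judging by density for ADP and phospho-aspartate on mature subunits, so its rescue cannot exclude catalysis.

1. Read the record sheet to see whether one turnover was detectable.
2. Start from RPS26-depleted particles, with and without added RPS26, because variant pull-downs may have matured already.
3. Incubate each protein for one hour with buffer, 1 mM ATP or 1 mM AMP-PNP to separate binding from hydrolysis.
4. Resolve RNase H-shortened RNAs and score mature/(mature + precursor) against buffer. An AMP-PNP response favours binding. No response is inconclusive, since the analogue is imperfect.
5. Denature a single-turnover reaction containing alpha-labelled ATP and count ADP. Never substitute a free-phosphate assay, which overlooks retained products.
6. Blot repurified particles for RIOK1 and a core protein, because a variant can permit maturation yet fail to leave.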